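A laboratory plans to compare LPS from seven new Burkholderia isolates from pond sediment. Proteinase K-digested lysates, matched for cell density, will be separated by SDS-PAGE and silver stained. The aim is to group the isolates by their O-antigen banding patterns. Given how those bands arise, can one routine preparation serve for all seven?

Begin with the molecule that makes a band. Smooth LPS consists of lipid A, a core and a variable number of O-antigen repeats. Lipid A binds SDS, which carries the molecule through the gel, and each added repeat slows it. A mixture of chain lengths therefore produces a ladder, whose spacing reflects repeat size and whose strongest rungs indicate the favored lengths.

It follows that cutting off lipid A erases the ladder. This makes the gel useful when preparing lipid A for mass spectrometry, where an acid treatment adequate for several strains can fail on another. A surviving ladder then calls for more acid and SDS, with hourly sampling.

Here, however, the ladder is itself the measurement, and the LPS is analyzed intact. Ease of cleavage never enters the comparison, so a hydrolysis time course would contribute nothing.

Prepare all seven lysates as usual, load matched amounts beside a smooth LPS reference, stain them together, and group the isolates by rung spacing and distribution.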